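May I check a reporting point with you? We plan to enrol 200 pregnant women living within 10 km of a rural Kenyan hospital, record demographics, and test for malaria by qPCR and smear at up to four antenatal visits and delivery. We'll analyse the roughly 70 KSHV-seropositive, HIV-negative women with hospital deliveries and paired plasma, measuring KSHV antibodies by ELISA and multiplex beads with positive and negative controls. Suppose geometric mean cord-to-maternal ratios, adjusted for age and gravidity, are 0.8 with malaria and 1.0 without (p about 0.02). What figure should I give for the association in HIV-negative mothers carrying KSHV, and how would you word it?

Going from 200 women to 70 catches my eye, so could selection distort this? Much of that reduction simply defines your target population, HIV-negative KSHV carriers. Requiring hospital delivery and paired plasma would bias the comparison mainly if inclusion depended jointly on malaria and transfer efficiency. Nothing here suggests that, and you have adjusted for age and gravidity, so I'd report 0.80, or 20% lower.

I'd write: "Among HIV-negative, KSHV-seropositive mothers delivering in hospital, malaria during pregnancy was associated with a 20% lower cord-to-maternal KSHV antibody ratio (ratio of geometric means 0.80, adjusted for age and gravidity; p = 0.02)." Add your model's 95% confidence interval, which should be roughly 0.66 to 0.97.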